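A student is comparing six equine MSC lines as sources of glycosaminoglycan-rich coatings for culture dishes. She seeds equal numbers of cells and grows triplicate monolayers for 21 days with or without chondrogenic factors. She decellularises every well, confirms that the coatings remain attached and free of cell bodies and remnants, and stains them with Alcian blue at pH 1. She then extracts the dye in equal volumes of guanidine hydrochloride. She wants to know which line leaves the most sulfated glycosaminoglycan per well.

**Question 1. When can extracted Alcian blue overstate matrix deposition, and does that apply here?**

It does so when dye held inside cells is dissolved together with dye from the matrix. Some induced MSC lines turn deep blue while depositing very little, so intact monolayers need their stain located before it is measured. Her cells were removed before staining, which leaves only extracellular material to take up the dye. Extraction is appropriate.

**Question 2. How should she rank the lines?**

She should read the extracts near 600 nm against a reagent blank, staying within the reader's linear range. For each line, she averages the induced wells and reports their spread. The highest mean identifies the richest coating, although lines that differ by less than the replicate scatter should be treated as equal. Subtracting the uninduced mean shows how much is due to induction.

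**Question 3. What can she conclude?**

The leading line leaves the most stainable sulfated glycosaminoglycan per well after her preparation procedure. That is the property she wanted, so she can select it for making coatings.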